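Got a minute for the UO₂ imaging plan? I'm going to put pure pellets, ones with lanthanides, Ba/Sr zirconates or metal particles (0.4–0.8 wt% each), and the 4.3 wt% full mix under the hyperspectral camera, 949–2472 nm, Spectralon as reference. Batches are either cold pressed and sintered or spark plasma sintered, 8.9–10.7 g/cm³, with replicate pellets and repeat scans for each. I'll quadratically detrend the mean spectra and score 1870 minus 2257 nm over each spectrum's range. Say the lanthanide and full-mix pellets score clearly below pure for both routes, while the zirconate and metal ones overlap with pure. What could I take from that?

The pellets differ in more than their additives. Densities of 8.9–10.7 g/cm³ correspond to roughly 81–98% of theoretical, and porosity, grain size and finish all alter scattering. Detrending and dividing by the range remove smooth baselines and overall scale, but do not fully cancel changes in band shape. To produce this result, however, microstructure would have to single out both lanthanide-containing compositions under two very different sintering routes while sparing the zirconate and metal pellets. That is unlikely, and plotting score against density within each route would expose it.

The reference is another difference, since Spectralon is bright and has a weak feature near 2140 nm, whereas UO₂ is dark. Reference artefacts and noise could take up more of the range in a nearly featureless spectrum and pull its score towards zero. They would have to rival the UO₂ bands to create the separation, which is unlikely in spectra averaged over many pixels unless those bands had already weakened greatly. The unnormalised spectra would show whether that had happened.

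The pattern also makes chemical sense. Lanthanides dissolve in the fluorite lattice, where trivalent ions require compensation by U(V) or oxygen vacancies and can alter the uranium absorption. Zirconates and metal particles largely remain separate phases, occupying around one percent of the volume and leaving the matrix much as it was.

The reasonable reading is that the score responds to lanthanide doping at the tested levels, across both fabrication routes and in the presence of the other additives. The full mix most likely scores low because of its lanthanides, given that they suffice alone and similar loadings of the other additives do not. Overlap with pure means that this score does not detect the zirconates or metals at these loadings, although other wavelengths or individual pixels might. The result does not yet identify a particular lanthanide, measure its concentration or establish the electronic mechanism.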